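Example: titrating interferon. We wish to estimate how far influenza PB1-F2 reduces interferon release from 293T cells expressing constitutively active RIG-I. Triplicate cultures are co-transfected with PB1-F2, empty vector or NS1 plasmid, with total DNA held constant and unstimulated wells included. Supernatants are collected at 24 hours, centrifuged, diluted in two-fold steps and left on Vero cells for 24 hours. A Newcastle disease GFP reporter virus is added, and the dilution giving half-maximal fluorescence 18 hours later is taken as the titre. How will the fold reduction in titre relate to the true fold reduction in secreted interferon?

The fold reduction in titre should approximately equal the true fold reduction in secreted, biologically active interferon, within the precision of the dilution series.

The endpoint is reached when the diluted supernatant contains just enough interferon to halve the GFP signal. That concentration is the same for every sample, so the titre is proportional to the starting concentration. If empty vector gives an endpoint of 1:256 and PB1-F2 gives 1:32, release has fallen about eightfold. The dose response need not be linear, because all samples are compared at the same level of protection.

One might wonder whether other secreted antiviral molecules contribute. To distort the ratio, they would have to protect Vero cells at dilutions comparable to those at which interferon still works. RIG-I activation in 293T cells produces interferon, chiefly interferon-β, which acts at picomolar concentrations, and Newcastle disease virus is very sensitive to it. The accompanying chemokines and other cytokines offer little protection by comparison and will be diluted out well before the endpoint. Vero cells cannot make their own type I interferon, and the plasmid stimulus leaves no inducing virus to carry over. The unstimulated wells reveal any background protection, while NS1 shows that suppression can be detected.

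Two-fold steps resolve individual endpoints to roughly a factor of two, which interpolation and triplicates improve. We therefore report the geometric mean titre for empty vector divided by that for PB1-F2 as the fold reduction in interferon release.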